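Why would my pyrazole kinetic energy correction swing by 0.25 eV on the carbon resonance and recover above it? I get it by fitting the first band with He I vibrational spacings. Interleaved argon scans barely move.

Most likely your fit is mistaking a change in band shape for an energy shift, since steady argon says the instrument is fine. On resonance, participator decay populates different vibrational levels, often in modes barely seen with He I, so the origin can become unidentifiable. Pyrazole's two lowest ionic states also lie close together and can be enhanced differently. Above the resonance, direct ionisation dominates and your model works again.

Take the correction from argon, interpolated in time, then check in this order:

1. Overlay the first band on and off resonance. A changed width or skew supports this explanation. Refit with origins and spacings fixed and intensities free, including both states, though new modes may still spoil the fit. If intensities were already free, check whether the fit slipped by a vibrational quantum or two.
2. Look for a feature moving through the fit window as photon energy changes. Carbon 1s emission from second-order light can cross the valence region here, and should be masked or fitted separately.
3. If argon was measured without pyrazole present, check background water at 12.62 eV in the sample scans. If that swings too, suspect space charge and reduce the flux or pressure.

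For an internal reference, overlay the other isolated bands too. If one keeps its shape across the resonance, assign its peak that same peak's off-resonance binding energy, and check that the resulting correction stays flat.

If the vibrational fit remains unstable, report the first band's centroid and width on the argon scale. Their variation across the resonance is a useful result in itself.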